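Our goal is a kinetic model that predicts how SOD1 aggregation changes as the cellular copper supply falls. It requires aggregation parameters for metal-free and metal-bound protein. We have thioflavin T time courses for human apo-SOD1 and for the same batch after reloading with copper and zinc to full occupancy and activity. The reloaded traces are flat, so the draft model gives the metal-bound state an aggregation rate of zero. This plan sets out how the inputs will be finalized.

The zero must be validated before fitting, because every prediction for well-metalated protein depends on it. Reloading with copper can permanently oxidize free cysteines while occupancy and activity look normal. Protein altered this way can remain unaggregated under conditions that aggregate SOD1 metalated in cells, which is the form our model is meant to describe.

1. We will obtain protein that still carries the metals it acquired in cells and determine its copper and zinc content. Full occupancy will not be assumed.

2. Thiols will be compared across this as-isolated material and the apo and reloaded samples. Each reaction will contain 0.5 mg/ml protein, 1% SDS and 3 mM fresh 5 kDa maleimide-PEG at pH 7, and will be held at 37 °C for three hours before SDS-PAGE. Every attached PEG moves the band higher. As-isolated protein defines the expected pattern, allowing for poorly reactive buried residues, and a variant with no free cysteines defines background.

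3. Samples that have lost thiols will be examined for intact mass increases of 32 or 48 Da, then relabeled following reduction and removal of the reducing agent.

4. As-isolated, apo, reloaded and reloaded-then-stripped protein will be shaken side by side with a Teflon bead at 37 °C, using pH 7 with 0.1 M TCEP or pH 3 with 1 M guanidine. Runs will last well beyond the typical lag of 10 to 35 hours. These harsh conditions test the preparations and do not supply cellular rates.

5. Reloaded data will enter the model only if thiols are retained and aggregation returns after stripping. Otherwise, parameters will come from as-isolated and apo-protein under matched conditions, with measured occupancy as an input.

We still expect protection, since as-isolated SOD1 with an intact disulfide generally resists aggregation at neutral pH. Oxidation is also only correlated with the complete block. Until validation is finished, the flat traces will be described as showing no fluorescence increase during the run, with metal binding and modification during reloading both remaining possible explanations.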